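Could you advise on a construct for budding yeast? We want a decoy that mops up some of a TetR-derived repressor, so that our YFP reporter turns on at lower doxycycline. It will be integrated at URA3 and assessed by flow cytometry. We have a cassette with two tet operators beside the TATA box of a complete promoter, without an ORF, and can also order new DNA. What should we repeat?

Before multiplying that cassette, consider that its binding sites come packaged with a place where transcription starts. Identical recognition sequences needn't hold a protein equally well when other machinery assembles next to them. Your promoter can recruit that machinery without an ORF, so forty operators could buy less sequestration than you expect, leaving the doxycycline requirement stubbornly high.

In E. coli, TetR is soaked up better by free-standing operators than by equally many in promoters, and binding evidence for a related regulator in yeast points the same way. Initiation may be responsible, but that is unproven, and your particular repressor needs its own check.

I would order operators alone, joined by varied spacers of 10–30 bp, with no TATA box or other promoter elements and with a terminator downstream. Make several lengths, and compare them with cassette repeats carrying equal operator counts at the same locus. Integrate the empty vector as your baseline. Add doxycycline doses below your normal range, because a stronger decoy should respond earlier, with higher basal YFP and smaller fold induction. Then keep the fewest sites that give the shift you need.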